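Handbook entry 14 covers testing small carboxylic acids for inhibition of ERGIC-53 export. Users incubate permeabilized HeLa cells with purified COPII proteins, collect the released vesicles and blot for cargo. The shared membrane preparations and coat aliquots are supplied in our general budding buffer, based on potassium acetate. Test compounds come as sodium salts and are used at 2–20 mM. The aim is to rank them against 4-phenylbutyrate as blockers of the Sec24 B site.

1. Prepare reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Acetate binds the B site's carboxylate-recognizing arginines and could mask weak inhibitors.
2. Give membranes their final wash and resuspension in this buffer to prevent acetate carryover.
3. Exchange coat aliquots into chloride, because they also bring acetate.
4. Balance each compound's sodium with NaCl, since sodium acetate would restore the competitor.
5. Compare both anions at equal ionic strength, with and without 4-phenylbutyrate, because the extent of interference in budding is unknown.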